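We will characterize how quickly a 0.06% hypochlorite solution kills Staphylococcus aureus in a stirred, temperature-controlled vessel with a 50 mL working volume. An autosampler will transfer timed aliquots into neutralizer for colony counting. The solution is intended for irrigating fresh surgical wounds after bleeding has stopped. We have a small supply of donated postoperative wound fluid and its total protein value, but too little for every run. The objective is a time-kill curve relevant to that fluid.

**Choice of load.** The primary runs will use peptides with low albumin. We will not match the fluid's protein value, because composition matters more for chlorine. Protein breakdown products in exudate probably consume it more readily than folded albumin does. Low albumin alone can therefore exaggerate killing by several log10, while albumin with erythrocytes can conceal real activity.

**Procedure.**

1. We will suspend the inoculum in sterile broth made with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, at pH 7.2. This is the decisive step, since standard diluent supplies just 1 g/L peptone.
2. We will stir 5 mL of suspension with 5 mL of 3 g/L bovine serum albumin for two minutes.
3. Adding 40 mL of product will start the clock and give 2 g/L peptone and 0.3 g/L albumin.
4. Aliquots will enter validated neutralizer at 1, 5 and 15 minutes, distinguishing slowed killing from lost killing.
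5. Standard clean and dirty runs will show sensitivity to load.
6. Reference runs will replace albumin with 5 mL of pooled, centrifuged, sterile-filtered wound fluid, with bacteria in standard diluent. We will record dilution during collection and keep chronic wound fluid out of the pool.

**Analysis.** Log reduction is log10 of the water-control count minus log10 of the surviving count. At a time point with partial killing, we will subtract each exudate reduction from its paired artificial-load reduction and plot the differences against pair means. We will report the mean difference, its confidence interval and the limits of agreement (mean ± 1.96 standard deviations). A positive mean indicates overstated efficacy. A wide interval covering zero will not establish equivalence.

**Limits.** Evidence for the recipe is narrow, which is why we include reference runs. Conclusions will apply to tenfold-diluted acute fluid and will not extend to undiluted exudate, chronic or bleeding wounds, or biofilms.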